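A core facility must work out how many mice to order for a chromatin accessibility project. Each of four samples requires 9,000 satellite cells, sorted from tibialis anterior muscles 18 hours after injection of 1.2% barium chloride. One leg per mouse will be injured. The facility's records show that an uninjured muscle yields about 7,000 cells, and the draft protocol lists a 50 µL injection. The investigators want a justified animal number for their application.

The usual calculation divides 9,000 by 7,000, wrongly assuming that satellite cells survive injury. Actually, yield = uninjured yield × s, where the surviving fraction s falls as injection volume rises. At 10 µL, s is about one-half. At 50 µL it is much smaller, and survivors divide later, which extra mice cannot correct. Therefore choose 10 µL first. Expected yield becomes roughly 3,500, or a cautious 1,800 allowing for variation. Then 9,000 ÷ 1,800 = 5 muscles per sample, giving 20 mice. These yields are provisional, so confirm them with an 18-hour pilot.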